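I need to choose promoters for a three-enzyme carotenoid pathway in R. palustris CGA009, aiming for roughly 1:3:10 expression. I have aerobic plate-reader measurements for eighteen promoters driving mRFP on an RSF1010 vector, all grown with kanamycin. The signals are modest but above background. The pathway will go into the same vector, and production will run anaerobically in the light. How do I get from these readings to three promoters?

Bulk fluorescence reflects both promoter activity and how much plasmid the cells carry, and growth under selection does not guarantee that they carry any. In CGA009, kanamycin can maintain pBBR1-mRFP yet leave your combination, or pBBR1-lacZ, below one copy per chromosome. Treat your readings as provisional.

1. Rebuild a pilot with gentamicin resistance and select at 300 µg/mL. This change matters most and could raise the signal severalfold.

2. Challenge wild type with each antibiotic under your working conditions. Note when growth stops, spread the cells on antibiotic-free plates and wait ten days. Favor rapid arrest with no survivors.

3. Block transcription coming from the marker by reversing the cassette or inserting a terminator such as rrnC. Read-through can exceed the promoter's own output.

4. Test both the reporter plasmid and a real pathway plasmid, since one cargo cannot vouch for another. Run qPCR on mid-exponential total DNA with standard curves of 90–110% efficiency. Copy number is marker copies divided by chromosomal dxs copies, and anything below one is poorly maintained.

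5. Count nonfluorescent cells by flow cytometry in independent reporter transformants and revived stocks. Even a well-maintained plasmid can leave around a fifth dark.

6. Repeat the checks phototrophically, where copy number can change greatly. Measure expression by RT-qPCR or enzyme assay, because mRFP needs oxygen. Gentamicin's maintenance advantage in this mode is only inferred, so let your measurements decide.

7. If maintenance is poor, change the marker before increasing the dose, which costs growth without established benefit. Integration into the native plasmid is another option, provided you verify segregation during phototrophic growth.

Then remeasure the promoters in the validated backbone under production conditions. Pick the three closest to 1:3:10 and confirm those ratios in the assembled pathway.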